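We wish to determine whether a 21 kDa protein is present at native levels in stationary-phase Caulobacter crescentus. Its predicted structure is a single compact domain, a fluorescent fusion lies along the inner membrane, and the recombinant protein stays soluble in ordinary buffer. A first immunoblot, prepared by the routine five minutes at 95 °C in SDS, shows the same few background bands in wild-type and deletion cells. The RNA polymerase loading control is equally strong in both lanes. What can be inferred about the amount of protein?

Blot unheated and boiled aliquots of one extract together before inferring anything about abundance. The reason follows from how a band arises.

Within the linear range, the specific signal is S = A × f × k. Here A is the amount of target in the aliquot, f is the fraction still able to form a detectable band after sample preparation, and k describes transfer and antibody response. A blank means only that this product is below the detection threshold. Low expression, poor recovery and a weak antibody all look alike.

The usual reading assumes that f is near one after boiling. For a membrane-associated protein it can be low enough to erase the band, even when the protein is compact and soluble. The polymerase has its own f and cannot test that assumption. A boiled standard fixes A but still confounds f with k.

Two equal aliquots on one blot share A and approximately share k. It follows that S(boiled) ÷ S(unheated) ≈ f(boiled) ÷ f(unheated), which isolates the effect of heating. This dictates the procedure.

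1. Release and preserve the target without heat by sonicating wild-type and deletion cells on ice with protease inhibitors.
2. Make A equal by adding reducing Laemmli buffer and then splitting each extract.
3. Vary the treatment, using room temperature for 10–15 minutes against 95 °C for 5 minutes. An intermediate 37 °C for 10 minutes is optional. These values are conventions rather than optima.
4. Match k by promptly running equal loads on one gel, including pure protein handled each way.
5. Identify S as the band missing from the deletion lanes, since mobility without heating is unreliable.
6. Use the treatment that maximizes S. A ratio well below one indicates heat loss, while a ratio near one permits boiling.

If both signals are absent, the ratio is undefined. Raise A with an unboiled membrane fraction, find the threshold by adding known amounts of pure protein to unboiled extract, and report a continuing blank as "not detected."

This argument needs no particular mechanism. Aggregation is plausible but unproven, and there is too little evidence to predict f for a new protein.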